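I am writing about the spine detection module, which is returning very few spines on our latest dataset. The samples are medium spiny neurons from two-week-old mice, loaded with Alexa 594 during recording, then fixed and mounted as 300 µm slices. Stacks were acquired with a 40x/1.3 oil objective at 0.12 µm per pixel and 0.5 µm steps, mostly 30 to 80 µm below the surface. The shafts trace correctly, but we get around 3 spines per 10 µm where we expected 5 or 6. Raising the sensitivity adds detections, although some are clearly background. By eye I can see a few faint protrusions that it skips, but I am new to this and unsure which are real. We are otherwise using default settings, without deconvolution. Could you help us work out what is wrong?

Most likely, thin spines are too dim and blurred for the module to separate from background. They are common at two weeks, and an oil objective loses signal and resolution at 30 to 80 µm if the mountant's refractive index is mismatched. Your 0.5 µm steps make this worse.

To check, reimage a bright dendrite as near the surface as possible, first with your current settings and then at 0.07 µm pixels and 0.2 µm steps, with a 1 Airy unit pinhole and two- to fourfold averaging. More spines in the second stack implicates acquisition, so keep those settings and deconvolve. If density falls with depth in your existing data, use a mountant near index 1.52, or a glycerol objective for glycerol mounts.

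If clear protrusions are still skipped, lower the minimum spine size to about 0.2 µm and allow lengths up to 4 or 5 µm, keeping sensitivity moderate. Accept protrusions that adjoin the shaft and persist across two or three finely spaced planes. Tune against five segments marked by an experienced colleague, then lock the settings.

Should good stacks still give 3 per 10 µm beyond the sparse first 30 µm of dendrite, that may be real, since density rises steeply at this age. Slicing or filling might also make new spines retract. That is uncertain for your cell type, but you can check against age-matched, perfusion-fixed tissue. For brighter future fills, add 0.2% biocytin and stain with fluorescent streptavidin.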